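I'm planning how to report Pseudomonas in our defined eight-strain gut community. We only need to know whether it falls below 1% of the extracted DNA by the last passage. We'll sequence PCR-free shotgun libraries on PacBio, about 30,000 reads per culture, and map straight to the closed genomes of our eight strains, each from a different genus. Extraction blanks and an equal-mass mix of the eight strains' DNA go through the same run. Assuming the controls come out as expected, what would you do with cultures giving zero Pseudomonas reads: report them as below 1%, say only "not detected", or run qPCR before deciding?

At 1% of the reads, Pseudomonas would appear about 300 times in each culture. Zero in 30,000 puts the 95% upper bound near three reads, or 0.01%, so sampling luck cannot hide a population at the threshold. That bound assumes, though, that molecules are drawn fairly from the pool, and it counts reads where the question concerns DNA mass. For the conclusion to fail, something would have to under-represent Pseudomonas roughly a hundredfold.

Its high GC content is my first thought, because amplification can penalise such templates badly. These libraries are PCR-free, and PacBio copes well with GC-rich DNA. The equal-mass mix also tests this directly, since Pseudomonas should supply about an eighth of its mapped bases.

Fragment length matters more with long reads than with uniform short ones. If Pseudomonas DNA were longer than the rest, it would give fewer reads per nanogram, and if it were shorter, it could lose out during size selection. The mix may not reproduce the fragment sizes in the cultures exactly. Still, plausible differences within one extraction might shift the count severalfold, which would leave dozens of reads at the threshold. I see nothing to suggest the near-total loss of one organism's DNA.

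Could the reads be present but assigned elsewhere? That is a real problem with incomplete databases or close relatives, but here the references are the closed genomes of the actual strains, each from a different genus. Long reads will extend beyond conserved stretches into distinguishing sequence. Uneven lysis would matter for a claim about cell numbers, but the stated quantity is a share of extracted DNA. Contamination or barcode misassignment would tend to add stray Pseudomonas reads and could hardly remove them all.

That leaves qPCR with little to decide. It might find a trace population, but that would still be below 1%, while "not detected" alone would discard a well-supported quantitative result. With the controls as expected, I would report these cultures as below 1% of extracted DNA, with zero Pseudomonas reads in about 30,000, and skip the qPCR.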